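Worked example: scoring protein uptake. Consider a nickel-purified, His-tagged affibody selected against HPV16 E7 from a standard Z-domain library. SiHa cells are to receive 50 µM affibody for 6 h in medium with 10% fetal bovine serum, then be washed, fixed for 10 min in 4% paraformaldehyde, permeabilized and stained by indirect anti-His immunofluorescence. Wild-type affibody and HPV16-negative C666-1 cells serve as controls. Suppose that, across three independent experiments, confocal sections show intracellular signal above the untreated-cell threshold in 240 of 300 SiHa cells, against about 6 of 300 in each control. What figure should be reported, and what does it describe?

The stain reports His-tagged material left after washing and fixation, so I want to know what else could put it inside these cells.

I wonder first about the serum, because the Z domain derives from protein A and could bind bovine IgG. However, standard libraries randomize the very face that binds Fc, so an E7-selected variant should have largely lost that ability. Fetal serum is also poor in IgG, giving roughly a few tenths of a micromolar at most in this medium. Against 50 µM affibody, that could occupy only around one percent. If that small fraction drove uptake, or if the staining antibodies were captured through Fc, the wild-type affibody should be brightest, and it is essentially negative.

Next I consider whether fixation and permeabilization could move surface-bound protein inward. To explain 240 cells, there would have to be extensive sticking peculiar to both this variant and SiHa. Washing, crosslinking before permeabilization and the two negative controls make that unlikely. Those same steps can remove unbound protein, though, so a dark control cell may have admitted affibody without keeping it.

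I would report 80% of SiHa cells positive (240 of 300), against about 2% in each control, with the spread across the three experiments. This is the proportion of cells with detectable intracellular affibody after 6 h at 50 µM, and it is consistent with E7-dependent accumulation or retention. It does not measure the fraction of the dose taken up, or how much escaped endosomes and bound E7.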